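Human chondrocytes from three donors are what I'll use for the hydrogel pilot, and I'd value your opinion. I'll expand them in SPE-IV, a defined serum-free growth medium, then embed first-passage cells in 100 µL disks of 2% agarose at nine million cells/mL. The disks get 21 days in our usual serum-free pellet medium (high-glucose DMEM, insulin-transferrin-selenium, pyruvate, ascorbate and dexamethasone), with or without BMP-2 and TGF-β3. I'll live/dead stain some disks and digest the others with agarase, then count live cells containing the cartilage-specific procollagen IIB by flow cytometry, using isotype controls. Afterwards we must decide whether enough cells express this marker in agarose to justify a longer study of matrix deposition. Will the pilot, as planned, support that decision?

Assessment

My first question is whether a positive cell at day 21 could merely be carrying marker left over from the donor cartilage. Mature collagen II persists for a long time, but procollagen is a precursor that cells secrete and process, typically within hours when ascorbate is available. After expansion and three weeks in agarose, intracellular staining should therefore reflect current synthesis. The IIB form also distinguishes differentiated chondrocytes from progenitor-like cells making IIA.

Could rapid secretion hide productive cells instead? A cell that keeps making collagen continually refills its endoplasmic reticulum and Golgi, so it retains a pool to stain. Weak expression might also follow from insufficient stimulation in serum-free medium, but the arm with BMP-2 and TGF-β3 supplies a strong chondrogenic signal, and using first-passage cells limits dedifferentiation. A low count in both arms would thus be informative.

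Nonspecific antibody binding could inflate the count, particularly in dead cells. Counting live cells against isotype controls deals with much of that, and the stained intact disks would expose a high positive percentage that came from only a few survivors.

Then there is recovery. Each disk starts with 0.1 mL at nine million cells per mL, or 900,000 cells, so even a tenth would be ample for cytometry. Agarase leaves the matrix around cells intact, and some strong producers could be lost in clumps. However, that density puts cells roughly fifty micrometres apart, several cell diameters, so most start out isolated. Modest losses would tend to understate expression, and are unlikely to make a widely expressed marker look rare. Three donors cannot define population variation precisely, but they can show whether a substantial response recurs.

Yes, I am fairly confident that the pilot will support your decision, and I would run it as planned. It measures whether enough living cells make cartilage procollagen in agarose, leaving the amount of matrix they deposit for the longer study to establish.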